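An immunologist who injects mice with antibody against Ly6G naturally assumes that only neutrophils will go. In an allergically inflamed lung, though, many eosinophils also display Ly6G. Their numbers can fall as well, probably because the antibody removes them directly, and whatever they were doing is put down to neutrophils.

Notice that "specific" only ever meant specific among the things examined. Now come with me to a biochemistry bench.

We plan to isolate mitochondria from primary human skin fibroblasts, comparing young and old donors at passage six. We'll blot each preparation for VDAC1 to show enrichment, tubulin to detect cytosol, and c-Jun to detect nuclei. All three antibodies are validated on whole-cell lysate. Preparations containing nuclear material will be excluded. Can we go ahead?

Once again, we are trusting one molecule to have one address, and if it has two, the first gets credited with both. Validation on lysate can't help, since lysis mixes the addresses together. For Ly6G, read c-Jun. For neutrophils, read nuclei. Our eosinophils would be the mitochondria themselves, and we'd exclude donors for contamination that wasn't there.

The analogy only tells us to ask. What we know independently is that c-Jun and Jun-D occur in clean mitochondrial fractions from HepG2 cells, and that binding to mitochondrial DNA occurs in primary fibroblasts too. I can't tell you how strong our band would be, but it couldn't establish nuclear contamination.

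So use a structural marker, histone H3. Load 15 to 20 micrograms per fraction, and don't run off the dye front, because H3 is small. Make sure the nuclear lane is strongly positive. Then keep preparations with enriched VDAC1, faint tubulin and next to no H3, whatever c-Jun does.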